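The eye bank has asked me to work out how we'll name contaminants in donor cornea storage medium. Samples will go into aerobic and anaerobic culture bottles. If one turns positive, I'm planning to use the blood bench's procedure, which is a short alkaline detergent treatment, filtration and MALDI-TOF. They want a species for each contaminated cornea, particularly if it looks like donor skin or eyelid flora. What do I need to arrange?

Eyelid flora includes *Cutibacterium acnes*, and that is a problem for this preparation. In blood cultures, alkaline lysis and filtration identifies most species but misses *C. acnes*, even with formic acid, although its colonies identify. *Neisseria meningitidis* often fails in seeded blood bottles too. For storage medium I can assume neither success nor failure, and I don't want the organism I'm most interested in to vanish from the reports.

So I need a route that avoids the preparation. I'll plate untreated broth from every positive bottle as I start the direct run, with anaerobic plates included. A blank direct result stays unresolved until I've read colonies on the same instrument and database. That adds 18–48 hours, and possibly longer for *C. acnes*.

Results differ between labs, so I'll also seed a few bottles containing our storage medium with *C. acnes* and compare direct and colony identification. I expect the colonies to identify. If only they do, I'll tell the eye bank that this species will be reported from plates, a few days after the bottle signals.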